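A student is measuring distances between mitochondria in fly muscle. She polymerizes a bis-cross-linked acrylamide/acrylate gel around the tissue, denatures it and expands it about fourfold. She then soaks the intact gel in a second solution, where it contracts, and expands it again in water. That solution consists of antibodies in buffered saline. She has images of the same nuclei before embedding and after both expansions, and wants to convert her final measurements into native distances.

Begin with what physically changes the specimen's size. Water swells the charged network, taking a landmark separation from L₀ to L₁. Salt screens the charges and reduces that separation to Lₛ. Removing the salt brings it to L₂.

If a new gel had formed during the second soak, its chains could have incorporated vinyl groups left on the original network, coupling the two and possibly hindering swelling. That is when a prior treatment with ammonium persulfate and TEMED in monomer-free water is useful. Her solution, however, contains just antibodies and saline. No second network forms, so she can proceed with ordinary calibration.

Multiplying the successive length ratios gives:

E = (L₁/L₀) × (Lₛ/L₁) × (L₂/Lₛ) = L₂/L₀.

The intermediate sizes cancel. Because the same network has merely swollen again, she should expect E to be around four.

She should estimate E from several pairs of nuclei and align the original and final images to confirm that enlargement is even. A mitochondrial separation d in the final image then corresponds to d/E in the original muscle.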